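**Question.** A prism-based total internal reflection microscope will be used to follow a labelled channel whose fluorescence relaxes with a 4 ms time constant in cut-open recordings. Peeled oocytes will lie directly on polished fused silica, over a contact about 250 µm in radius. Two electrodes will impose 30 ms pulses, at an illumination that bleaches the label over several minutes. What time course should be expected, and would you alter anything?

**Model answer.** Photobleaching comes to mind first, but a decay over minutes cannot appreciably shape a 30 ms record.

The significant change from the cut-open arrangement is that a solid insulator now covers the observed surface. Covering a capacitor in this way forces its current through a shallow seam of electrolyte, creating a low-pass filter that rounds off any sudden voltage change.

Oocyte membrane seals to clean glass, and probably does so to fused silica. If the seam is about 5 nm deep, cable theory suggests a charging time of 15 to 20 ms for this contact, before allowing for folds. Expect, provisionally, a response much slower than 4 ms that may still be changing when the pulse ends. The electrode record could look normal, inviting the mistaken conclusion that peeling alters gating.

The alteration is to raise the membrane on a saline-permeated polymer layer, within the evanescent field of around 100 nm. Making the surface nonadhesive would not guarantee that space. On glass, polyethylenimine of molecular weight 750,000 provides it, notwithstanding its positive charge. Try about 8.6 mg/mL in saline on cleaned silica for 30 minutes, followed by extensive rinsing without drying.

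Both the problem and the cure need confirming on this material. Record the contact's step response with the voltage dye di-8-ANEPPS on treated and untreated slides. Treatment should accelerate it, and the target is about 1 ms or less. Failing that, modify the coating or make the contact smaller.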